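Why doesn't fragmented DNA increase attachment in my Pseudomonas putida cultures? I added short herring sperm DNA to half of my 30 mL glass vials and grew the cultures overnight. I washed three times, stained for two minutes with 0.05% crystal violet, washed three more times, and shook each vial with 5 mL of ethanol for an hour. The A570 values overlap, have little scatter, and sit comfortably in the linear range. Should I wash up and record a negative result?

Keep those vials, because part of your signal may still be in them. Biofilm grown with DNA can retain more crystal violet through an ethanol elution than control biofilm does. Precision and linearity say nothing about stain that never entered the cuvette.

Drain them and look at the rings against a white card. Whatever you see, put 5 mL of 10% (v/v) acetic acid into all of them, making sure it reaches each whole ring. After an hour, measure A570 against acetic acid. If rings are still colored, repeat across both groups until you approach blank readings. Include uninoculated vials with and without DNA, since DNA itself binds the stain.

Compare and report the ethanol and acid fractions separately. Then calibrate the dye in each solvent and total the masses, using mass = blank-corrected A570 × dilution factor × volume / slope.

The answer may remain negative, which you can accept if the confidence interval for the difference in totals excludes a meaningful change. If totals rise, verify independently that there are more cells, as extra matrix also stains.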